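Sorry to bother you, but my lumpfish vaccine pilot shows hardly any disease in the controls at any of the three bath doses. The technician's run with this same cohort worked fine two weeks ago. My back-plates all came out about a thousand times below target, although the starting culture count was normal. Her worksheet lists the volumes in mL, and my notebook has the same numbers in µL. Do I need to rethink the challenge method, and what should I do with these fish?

The method looks fine. You almost certainly used µL where the worksheet meant mL, an easy slip that exactly explains the thousandfold shortfall.

1. Confirm the volumes with the technician, add a dated correction to your notebook and have her check the next setup.
2. Repeat the three doses in unexposed fish, with back-plates again. Ask about reserving spare vaccinates now, as replacing them takes longest.
3. Keep the exposed fish contained and monitored, since disease could still appear. Don't reuse them for efficacy or return them to stock, because they may be primed or carriers.
4. Log the deviation and agree their fate with your supervisor and vet. Usually that means euthanasia, but collect sera and score injection sites, if injected, so they still give you useful information.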